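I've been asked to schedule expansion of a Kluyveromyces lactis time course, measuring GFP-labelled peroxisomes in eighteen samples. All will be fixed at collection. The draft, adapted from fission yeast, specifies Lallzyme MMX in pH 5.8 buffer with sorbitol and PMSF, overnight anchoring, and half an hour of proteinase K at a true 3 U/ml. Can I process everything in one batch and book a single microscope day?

The natural fear is that early samples will keep growing while they wait, but immediate fixation prevents that.

A single batch does stake everything on a gentle digestion whose possible helper has been disabled. Recipes trimmed to the minimum can lean on stray activities from previous steps without anyone intending it.

In fission yeast, Lallzyme's own protease appears to be such a helper, and PMSF leaves cells poorly or unevenly expanded at this proteinase K dose. I don't know that K. lactis follows suit. If it does, I'd underestimate peroxisome sizes, merge neighbours, and have no samples left.

I'll therefore schedule a pilot on spare cells first. My default will be Lallzyme with its protease unblocked, with GFP protected by having no detergent before wall removal and 0.05% fresh glutathione in the gel. One PMSF tube alongside should reveal whether inhibition matters here. I'll adjust proteinase K if needed, and book the full batch once cell widths and nuclei both come out about five times larger.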